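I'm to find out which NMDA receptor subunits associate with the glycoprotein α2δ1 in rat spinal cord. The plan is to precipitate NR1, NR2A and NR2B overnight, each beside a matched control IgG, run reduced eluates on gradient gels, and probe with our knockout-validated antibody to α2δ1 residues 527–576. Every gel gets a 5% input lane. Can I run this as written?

The obvious worry is protein sticking nonspecifically to the beads, but the IgG controls will reveal that. I'm less comfortable that I'll be sorting one protein into populations by partner, then judging them all through a single binding site.

A probe counts only the sites it can reach, so a population with that site covered looks scarce. The immune receptor Siglec-1 is like this: it grips sugars on its own cell, and one good antibody undercounts it until they're removed, while another is barely affected.

My populations are the three precipitates, and my site is 527–576. If one subunit prefers α2δ1 with that stretch obscured, I'll get an empty lane and claim selectivity that isn't there. Neither the input nor the knockout validation shows that the bound pool is visible.

In mouse periaqueductal gray, this internal antibody can see α2δ1 with NR2A yet miss it with NR1 and NR2B, even after denaturation, possibly because the pools carry different sugars. For rat cord that's only a suspicion, but I'll change the plan to test it. I'll divide every eluate among replicate blots, each with input and IgG, and probe for the α2 N terminus, for δ1 and, as a supplement, for the internal site. I'll count a subunit as a partner when the first two reproducibly exceed IgG, whatever the third shows.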